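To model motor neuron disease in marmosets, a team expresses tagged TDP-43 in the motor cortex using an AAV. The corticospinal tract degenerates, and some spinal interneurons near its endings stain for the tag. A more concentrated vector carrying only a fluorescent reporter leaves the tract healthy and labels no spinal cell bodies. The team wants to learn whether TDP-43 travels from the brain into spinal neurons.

1. What besides protein movement could readily explain the staining?

Dying terminals may release AAV, causing interneurons to make tagged TDP-43 themselves.

2. Does the concentrated reporter argue against this?

No. It tests only healthy axons, and could itself appear downstream during degeneration.

3. What should the team do?

They should co-inject reporter with the damaging vector and compare with reporter alone, matching capsid, promoter, timing and total particles. Spinal reporter seen only with degeneration indicates nonspecific spread. That implicates vector only indirectly, so they should also test isolated interneurons for transgene RNA and vector genomes.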